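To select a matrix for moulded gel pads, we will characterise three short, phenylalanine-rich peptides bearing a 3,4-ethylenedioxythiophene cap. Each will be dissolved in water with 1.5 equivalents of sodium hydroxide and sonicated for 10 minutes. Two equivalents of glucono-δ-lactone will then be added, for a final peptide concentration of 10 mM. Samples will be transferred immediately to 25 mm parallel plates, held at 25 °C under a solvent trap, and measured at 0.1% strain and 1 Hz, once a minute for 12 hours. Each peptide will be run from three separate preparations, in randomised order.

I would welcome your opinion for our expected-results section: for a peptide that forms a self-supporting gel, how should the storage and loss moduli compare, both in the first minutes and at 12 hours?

In the first minutes, expect both moduli to be low, with the loss modulus (G″) similar to or greater than the storage modulus (G′). At 12 hours, G′ should exceed G″ by roughly tenfold, and both should be far above their starting values and at or near a plateau.

The peptide starts as a soluble carboxylate, so the sample is initially liquid-like. Its earliest readings may be noisy because the torque is close to the instrument's lower limit. As glucono-δ-lactone hydrolyses, the pH falls and the protonated peptide assembles into a fibre network that stores energy elastically. G′ then overtakes G″, typically within minutes to tens of minutes, and keeps rising for hours. A fast-gelling peptide may cross over before the first reading.

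Could the oscillation itself damage the growing network? That would require deformation beyond the linear range, which for such gels usually extends to roughly 1% strain or more. With a gap of about 1 mm, 0.1% strain moves the plate edge only about 1 μm, and at 1 Hz the peak shear rate is only about 0.006 per second. This is too gentle to distort the stiffness appreciably.

Your expected-results section can therefore predict an early transition to an elastic gel with a final G″/G′ of roughly 0.1, and you can rank the three candidates by their mean 12-hour G′.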